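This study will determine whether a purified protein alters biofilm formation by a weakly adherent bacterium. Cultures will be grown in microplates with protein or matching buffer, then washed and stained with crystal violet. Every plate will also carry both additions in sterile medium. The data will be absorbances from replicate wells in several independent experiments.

We will plot all four raw groups, blank both culture groups against sterile medium with buffer, and test their difference across experiments. Sterile protein minus sterile buffer will be reported separately as interference. It will not be subtracted from treated cultures, because protein can cause more staining without bacteria than with them, and removing that amount could manufacture inhibition. A culture difference near zero will be reported as no detectable change in staining. An increase smaller than the interference will be treated as a possible artefact and checked by microscopy.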